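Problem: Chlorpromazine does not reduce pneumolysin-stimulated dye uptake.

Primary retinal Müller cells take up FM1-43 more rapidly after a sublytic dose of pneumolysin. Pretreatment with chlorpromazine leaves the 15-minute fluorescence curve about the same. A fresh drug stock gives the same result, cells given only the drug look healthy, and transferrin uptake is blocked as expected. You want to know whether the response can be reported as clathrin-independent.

Possible cause: The drug and toxin may be injuring cells when applied together. Chlorpromazine can inhibit uptake at a low pneumolysin dose, yet increase cytotoxicity and stop inhibiting at a higher one that is sublytic by itself. Leakage or repair-associated uptake might supply the extra fluorescence. Controls containing a single agent cannot reveal this.

What to do:

1. Prepare a toxin dilution series reaching well below your working dose. Titrate on your own cells, since hemolytic units are a poor guide across cell types. Give each dose four parallel groups: vehicle, inhibitor, toxin and both agents.

2. Score permeabilization during the recording period as propidium iodide-positive cells divided by all cells. Score every group, and look first at the one given both agents.

3. Accept a dose only if uptake is measurably stimulated, permeabilization is under about 5%, and the inhibitor does not raise it. Where it does, reduce the toxin and compare at matched cytotoxicity. Switch inhibitors if nothing qualifies.

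4. From fluorescence F, calculate R(t) = [F(t)/F(0)] with toxin ÷ [F(t)/F(0)] without toxin. Use inhibitor alone as the denominator for the combination. Compare areas under R(t) within each run.

5. Verify drug activity under the final conditions, then try unrelated perturbations, such as dynasore or potassium depletion. Each needs its own damage controls. Take particular care with calcium removal, which increases lysis.

What to report: Until the combination has been checked, say only that chlorpromazine did not reduce uptake at the tested dose. Doses at which inhibition vanishes as damage rises cannot identify a route. Independence becomes credible once several validated perturbations fail across doses in intact cells.

Limits: The evidence for this interaction is narrow, its mechanism is unsettled, and there is no universal dose threshold. If your combination demonstrably adds no damage, sensitization does not explain your result.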